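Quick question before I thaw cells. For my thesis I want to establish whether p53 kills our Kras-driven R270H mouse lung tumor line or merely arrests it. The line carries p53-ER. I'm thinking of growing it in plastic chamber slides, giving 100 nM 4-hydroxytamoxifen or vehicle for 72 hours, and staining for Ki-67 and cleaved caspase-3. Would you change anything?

Yes, grow some in Matrigel too. Lines like yours slow down either way, but plastic can show no apoptosis at 72 hours when the gel does, so slides alone can't establish arrest without killing. The gel may enable death or simply catch dying cells.

Experience varies from lab to lab, so test yours. Score caspase against vehicle daily through 72 hours in gels, washed slides, and slides plus all floating cells. Keep just the slides if they match the gels' rise, always counting floaters if matching requires them. If a gap remains, use both formats.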